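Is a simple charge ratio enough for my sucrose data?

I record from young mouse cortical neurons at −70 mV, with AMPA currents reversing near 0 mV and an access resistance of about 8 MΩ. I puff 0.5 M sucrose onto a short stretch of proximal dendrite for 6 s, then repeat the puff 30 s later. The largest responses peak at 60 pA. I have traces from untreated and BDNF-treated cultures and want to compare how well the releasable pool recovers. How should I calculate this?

The usual approach is to divide the second charge by the first, and its weakness is that sucrose can raise access resistance between the puffs. With currents in the nanoampere range, that rise takes away enough driving force to shrink the second response and mimic poor recovery.

Your responses reach only 60 pA, though. The voltage error is current times resistance, so 60 pA through 8 MΩ costs about 0.5 mV out of 70 mV. Even if the resistance doubled, the error would be about 1 mV, and the ratio of peaks would fall by less than 1%. Your currents are too small to produce a meaningful artifact, so the ordinary calculation is right.

1. Apply your normal recording quality criteria equally to both groups.

2. Zero each response to the holding current just before its puff.

3. Subtract the steady current that remains late in the puff, which largely reflects ongoing refilling and release.

4. Integrate the remaining transient, using the same time window for both responses, to obtain the charges Q1 and Q2.

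5. Calculate Q2/Q1 for each cell, without any resistance correction.

6. Compare the untreated and BDNF-treated ratios, showing the individual cells and accounting for which culture each came from.

Describe the result as relative recovery of sucrose-evoked charge at 30 s, and state the puff duration and concentration alongside it. If you later want to claim an absolute fraction of the pool refilled, you will also need to show that the puff fully depletes the stimulated synapses and that no receptor desensitization lingers into the second response. For the comparison you describe, you can proceed with the traces you already have.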